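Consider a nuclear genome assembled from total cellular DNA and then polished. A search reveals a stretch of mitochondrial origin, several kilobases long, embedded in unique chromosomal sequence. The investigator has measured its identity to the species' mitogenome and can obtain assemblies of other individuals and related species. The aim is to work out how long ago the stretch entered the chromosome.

After insertion, the nuclear and mitochondrial copies change separately, at rates Vnuc and Vmt. Their corrected distance K grows as t × (Vmt + Vnuc), giving t = K/(Vmt + Vnuc).

However, K is measured on a consensus of reads. Cells contain many mitogenomes, so reads from them can outnumber the nuclear reads aligned to the insertion. Suppose they displace a fraction w of its distinguishing bases. The observed distance becomes roughly (1 − w) × K, and the age shrinks in proportion. With w = 0.8, 90% identity becomes 98%, and the age falls about fivefold. Dating by ancestral sites uses the same altered bases and is biased too.

The flanks attract no mitochondrial reads, so location and presence remain correct and cannot reveal the damage. True orthologues, though, descend from one insertion and should be almost equally distant from a given mitogenome.

The procedure follows. Locate the locus by its flanks in independent assemblies, align each copy to one mitogenome, and compare identities. Agreement, the usual outcome, permits dating. A copy several points higher must first be rebuilt from flank-anchored long reads or amplicons. Overwriting is an inferred mechanism, and rebuilding shows whether that copy's bases are actually wrong.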